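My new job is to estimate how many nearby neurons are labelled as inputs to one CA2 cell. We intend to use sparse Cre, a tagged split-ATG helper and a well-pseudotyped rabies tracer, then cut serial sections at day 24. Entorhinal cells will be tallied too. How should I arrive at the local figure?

Calling untagged cells inputs would mean trusting that "inactive" equals zero. But a little residual activity goes far when something amplifies it. I remember that supposedly uncoupled adrenaline receptors still give sizeable calcium signals when overexpressed, probably for that reason.

Here the helper probably makes traces of TVA receptor without Cre, and the tracer turns direct entry into a bright, tagless cell. Despite the split ATG and good pseudotyping, my entire local count could be background.

I need several no-Cre brains with our batches, doses, coordinates and sampling, also taken at day 24 because labelling accumulates. I will check that their distant regions are clean, subtract their mean locally, and leave entorhinal tallies alone. Then I will subtract the highest control count, and claim local inputs only where some remain.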